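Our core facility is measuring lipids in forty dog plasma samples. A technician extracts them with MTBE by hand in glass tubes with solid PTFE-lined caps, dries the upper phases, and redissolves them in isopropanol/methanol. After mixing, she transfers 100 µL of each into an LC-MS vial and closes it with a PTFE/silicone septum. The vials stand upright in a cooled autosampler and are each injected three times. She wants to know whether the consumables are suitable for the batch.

The answer follows from tracing how septum material gets into a spectrum.

First, there must be a source. The silicone layer contains extractable polysiloxanes, normally separated from the sample by a PTFE film.

Second, that barrier must be breached. Repeated needle entries fracture the film and expose silicone.

Third, solvent must wash the exposed material and return to the sample. This happens when a pierced vial is vortexed with MTBE, as in automated extraction through the cap.

When all three conditions hold, intense polysiloxane peaks can suppress lipid ions and occupy fragmentation scans. The remedy is then to remove the source by using plain PTFE discs, together with a conical side-port needle to avoid coring them.

Here, the three injections may damage the film, but the third condition is missing. All extraction and mixing finish before the liquid enters its injection vial. It then rests at the bottom, well away from the septum. The extraction tubes do get shaken, but their caps are never punctured.

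The PTFE/silicone septa are therefore the right choice. Their ability to reseal limits evaporation between injections, an advantage that plain discs would give up. The technician can proceed as usual:

1. Add labeled internal standards to the plasma before extraction, so that they track losses during preparation.
2. Extract, dry, redissolve, and mix as planned, carrying a blank through the same operations.
3. Transfer the finished solutions to injection vials and fit the usual septa.
4. Load the vials upright in the cooled tray, and make the three injections with the standard needle.
5. Review the blank for background and the replicate injections for precision, as in any batch.

The choice would need revisiting only if the procedure changed so that solvent washed over septa that had already been pierced.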